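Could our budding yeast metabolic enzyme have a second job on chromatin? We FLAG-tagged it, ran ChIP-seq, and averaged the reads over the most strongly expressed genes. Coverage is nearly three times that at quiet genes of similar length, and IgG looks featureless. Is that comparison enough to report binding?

Comparing raw coverage is customary, but input alone can differ two- to threefold, even with flat IgG and corrected mappability. Profile matched input over both gene sets. Divide ChIP reads per input read at expressed genes by the same ratio at quiet genes, and run Fisher's exact test on the four counts, shuffling gene labels to calibrate it. If an excess remains, rule out an input dip. Most importantly, highly transcribed yeast genes can exceed input without any target, so report binding only if enrichment disappears in anti-FLAG ChIP from untagged cells or another assay confirms it.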